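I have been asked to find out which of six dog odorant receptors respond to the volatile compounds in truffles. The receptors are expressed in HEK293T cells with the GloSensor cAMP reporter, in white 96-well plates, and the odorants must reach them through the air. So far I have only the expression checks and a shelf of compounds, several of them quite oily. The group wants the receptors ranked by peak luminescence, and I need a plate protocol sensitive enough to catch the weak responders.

The light in this assay appears when vapor dissolves in the medium, reaches a receptor and raises cAMP in a living cell supplied with reporter substrate. My instinct is to drain the wells to shorten that journey, but that assumes the cells and reporter would work just as well afterward. At 20 µL I should expect only about a third of the peak available at 50 µL, and oily compounds earn no exception. Drying, osmotic stress and loss of substrate are all plausible reasons, though their contributions are unknown.

I will load the cells for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent. Then comes the step that matters most: every well keeps 50 µL, since uneven volumes could reorder my ranking.

I will place a 7 mm cotton ball above the liquid in each well and equilibrate the plate in the reader for 20 minutes. Each ball gets 150 µL of aqueous odorant, starting at 100 µM, and I will read every five seconds for an hour. Control wells get forskolin on the cotton. It is nonvolatile, so a response would suggest dripping.

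The evidence for 50 µL is narrow, and the optimum could be higher. I will therefore try 10 µL steps, going above 50 µL while the cotton stays clear. At each time point I will calculate 100 × (stimulated signal − unstimulated signal at the same volume) / (peak difference at 50 µL), then compare peaks across at least three independent experiments.

Parallel wells will get forskolin directly in the medium, at one final concentration. If that response also sinks at low volume, I should suspect the cells or reporter. I will inspect raw baselines too, because dim wells can inflate fold changes. Moving to brief puffs, a humidified chamber or another reporter would mean repeating the series.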